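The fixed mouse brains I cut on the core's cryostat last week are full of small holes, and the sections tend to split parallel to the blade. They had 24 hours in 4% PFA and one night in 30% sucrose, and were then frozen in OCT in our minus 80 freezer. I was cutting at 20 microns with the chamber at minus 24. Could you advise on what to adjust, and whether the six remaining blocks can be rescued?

The holes are most likely ice crystal damage from slow freezing, perhaps worsened by incomplete sucrose infiltration. The splitting suggests the blocks were too cold.

- Cut at minus 18 to minus 20°C after 30 to 60 minutes of equilibration. If splitting persists, fit a fresh blade and tighten the clamps.
- Leave future brains in 30% sucrose until they sink, usually two to three days.
- Blot, embed and freeze in isopentane chilled on dry ice.

Existing holes are permanent, but the six blocks may still serve for anatomy or rough counts. Try cutting one warmer, at 30 to 40 microns. If it still crumbles, thaw it in cold sucrose, remove the OCT, infiltrate fully and refreeze quickly before risking the other five. For fine morphology, plan on new brains.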